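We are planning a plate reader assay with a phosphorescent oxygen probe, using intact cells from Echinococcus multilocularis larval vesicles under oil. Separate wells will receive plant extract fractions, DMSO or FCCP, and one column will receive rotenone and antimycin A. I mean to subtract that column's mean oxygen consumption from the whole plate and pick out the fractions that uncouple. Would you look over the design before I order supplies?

Everything depends on that one column. If its cells keep respiring, you will remove real respiration from every well. Intact larval cells of this species can do so despite both inhibitors, although this is unexplained and rests on little evidence from a single strain.

Keep the column, but validate it in a pilot. Give FCCP-stimulated cells DMSO or the inhibitors at normal and tenfold strength, and read for an hour. Add probe-only wells and a mammalian line treated from the same tubes. Failure in both cell types means renewing stocks and checking dispensing. If parasite consumption drops to a clear floor that uncoupler cannot raise, your subtraction is sound at that dose and time.

If only the mammalian line responds, redesign the plate so each well is read before and after dosing. Calculate (later rate − initial rate) / initial rate, requiring initial rates well above probe-only wells. Select fractions that exceed DMSO, and keep as uncouplers those that also dim the membrane potential dye TMRE at the same concentration.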